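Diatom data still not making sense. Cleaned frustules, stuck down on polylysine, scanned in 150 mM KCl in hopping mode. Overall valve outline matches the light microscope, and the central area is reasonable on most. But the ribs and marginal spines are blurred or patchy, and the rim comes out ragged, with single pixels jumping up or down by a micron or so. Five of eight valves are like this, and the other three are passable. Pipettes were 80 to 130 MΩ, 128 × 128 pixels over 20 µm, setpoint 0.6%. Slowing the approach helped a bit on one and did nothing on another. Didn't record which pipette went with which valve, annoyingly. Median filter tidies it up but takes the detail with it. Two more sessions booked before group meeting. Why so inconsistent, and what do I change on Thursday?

My best bet is that the pipette is clipping the steep rims and spines, with valve height and tilt explaining the inconsistency. On Thursday, first raise the hop to 2 µm above the tallest feature and rescan one bad rim with the same pipette.

If it stays ragged, watch for rocking under the microscope and compare repeat scans. Shifting edges would mean loose valves, so dry a batch onto fresh polylysine. If false triggers also appear on bare substrate, try a 1% setpoint.

Your 156 nm pixels also blur fine ribs, so scan 5 µm patches at 40 nm using the 130 MΩ pipettes, logging resistance before and after each valve. Sharp, upright spines may still drop out because their walls barely obstruct the current, which you can test with a tilted approach if your rig allows. For group meeting, show unfiltered scans of flat-lying valves, with SEM for any spines that remain patchy.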